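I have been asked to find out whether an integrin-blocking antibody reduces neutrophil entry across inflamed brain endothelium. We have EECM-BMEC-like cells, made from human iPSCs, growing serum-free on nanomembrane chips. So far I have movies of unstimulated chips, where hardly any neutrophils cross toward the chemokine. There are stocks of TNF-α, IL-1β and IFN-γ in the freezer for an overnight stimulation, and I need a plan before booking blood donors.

My first instinct is the customary 10 ng/ml of each cytokine. But these monolayers can lose cells overnight at just 50 to 100 pg/ml, and about 25 pg/ml disrupts most barriers. Large holes may erase the chemokine gradient, leaving my antibody comparison meaningless.

So I will first pilot 0, 1, 10, 25, 50 and 100 pg/ml each, apically, for 16 to 20 hours in our medium. Before any assay or fixation, I will scan every live membrane completely by phase contrast and note whether gaps exceed one cell. Because a continuous layer can still leak, I will then measure lucifer yellow passage for an hour. ICAM-1 relative to same-day controls, read alongside nuclear counts, will tell me whether the cells are activated and still present. Chips too damaged to assay go in the record too.

I expect to choose about 10 pg/ml, which should give plenty of crossing with little leak. That guidance comes from one line on one platform, so my pilot decides. Then I can test the antibody, keeping stimulation apical.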